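An embryologist would naturally assume that staining for the bridge protein TEX14 reveals every bridge between germ cells. In early fetal mouse ovaries it misses about half, because the protein builds up after the bridges form.

Likewise, cells that stop binding antithrombin seem to have lost the 3-O-sulfate groups on their surface sugars. Most can remain, in motifs that antithrombin doesn't recognise. Both probes see a subset that gets mistaken for the total.

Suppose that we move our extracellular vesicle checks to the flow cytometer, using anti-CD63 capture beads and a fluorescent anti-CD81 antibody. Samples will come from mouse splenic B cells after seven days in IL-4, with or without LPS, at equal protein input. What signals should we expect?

Our antibodies are the selective probes, and signal requires both to bind. IL-4-only samples may therefore look empty despite containing vesicles.

On western blots, those samples reliably show CD9 but not CD81 or CD63. CD81 turns strong with LPS, and CD63 with LPS plus IL-4, for reasons unknown. Beads differ in sensitivity, so a low reading is a suspicion to test.

1. Qualify IL-4-only preparations by CD9 blot, loading 10 µg in non-reducing buffer.
2. Process cell-free medium alongside, because serum can supply CD9.
3. Pilot all three tetraspanins for both capture and detection, on vesicles from each condition.
4. Adopt a pair only if it detects the blot-qualified samples from both conditions above the medium control.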